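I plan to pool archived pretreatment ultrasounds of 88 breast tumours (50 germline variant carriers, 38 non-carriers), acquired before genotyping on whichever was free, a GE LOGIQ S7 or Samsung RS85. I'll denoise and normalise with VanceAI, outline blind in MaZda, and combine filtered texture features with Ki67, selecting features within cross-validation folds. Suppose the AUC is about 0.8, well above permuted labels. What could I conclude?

Let's start with the two scanners, because their speckle and internal processing differ, and normalisation won't remove all of that. To manufacture a carrier signal, though, scanner would have to track genotype. For scanner alone to give an AUC of 0.8, we would need something like 80% of carriers on one machine and 80% of non-carriers on the other. These scans were taken before genotyping on whichever machine was free, so we have no route to such a split, and chance imbalance among 88 tumours would be roughly ten percentage points. Scanner differences should mostly add noise. A table of scanner against genotype will show the balance.

Next we can ask whether VanceAI invents texture. It may well alter fine detail, but it receives no genotype information, and the outlines are blind. Applied uniformly, it has little opportunity to create a group difference from nothing. It does mean that our features describe processed images and may not correspond directly to tissue structure. With feature selection inside the folds, and the whole procedure repeated on permuted labels, the usual selection leak is also covered.

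Then we should consider what carries the prediction. Ki67 is in the model, and carrier tumours can differ in proliferation, grade and subtype. That could supply a substantial share of the performance. It would still be real prediction, but we would need a comparison with Ki67 alone, on the same folds, before crediting texture with added value.

So we could conclude that this combination of processed ultrasound texture and Ki67 distinguishes carriers from non-carriers moderately well in this cohort, and that a scanner artefact is an unlikely explanation. The AUC is an internal estimate, uncertain by roughly 0.1 either way. It justifies testing the fixed pipeline in an independent cohort before using it to guide genetic testing.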